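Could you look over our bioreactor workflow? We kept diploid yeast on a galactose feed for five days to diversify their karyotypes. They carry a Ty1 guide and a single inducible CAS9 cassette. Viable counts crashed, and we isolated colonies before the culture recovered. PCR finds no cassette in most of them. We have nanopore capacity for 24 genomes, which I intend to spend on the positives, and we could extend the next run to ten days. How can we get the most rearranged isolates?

Sequence the negatives too. Cutting at dispersed repeats probably drives loss of the cassette, so those cells are likely to have been altered before they escaped. After that, further galactose adds nothing.

Replace the ten-day run with two to four hours of induction followed by glucose. Either schedule should give roughly three alterations per isolate, apart from aneuploidy, but the pulse spares most cells, whereas days of induction leave around one in a thousand.

Support for these numbers is limited, so divide your sequencing between existing and pulsed isolates and compare their counts.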